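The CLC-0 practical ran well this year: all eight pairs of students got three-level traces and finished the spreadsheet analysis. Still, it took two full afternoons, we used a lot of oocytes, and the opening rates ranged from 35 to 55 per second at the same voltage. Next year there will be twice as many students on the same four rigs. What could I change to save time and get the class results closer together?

I'd separate recording from analysis and standardise the analysis. Rates of 35 to 55 per second are already good for a class, so time and oocytes are where you have most to gain.

Run the sixteen pairs in four rig slots of about 90 minutes, two per afternoon, so that each pair attends only once. Those waiting can analyse a reference trace from this year, and those who record first can do it afterwards. Have pipettes pulled, solutions made and expression checked beforehand. Take several excised patches from each good oocyte, and hand out a saved recording if a pair has nothing after 40 minutes.

To tighten the results, use one batch of solutions and log bath temperature, because fast gating depends on chloride, pH and temperature. Have everyone zero the pipette offset and use the same filter, half-amplitude thresholds and dead time. Give them a spreadsheet template that accounts for the fully closed level being left at twice the single-pore opening rate.

Brief slow-gate closures pass for fast ones by eye and lower the apparent opening rate, so have the template exclude zero-current events longer than about five times that level's fast time constant (a cutoff near 50 ms at your rates). If you can choose the construct, C212S largely suppresses these closures, whereas Y512A can still inactivate often.

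Ask for a fixed number of events, too: 100 dwells give about 10% standard error, enough to explain much of your spread, whereas 400 give 5%. The shared trace will show what remains. If pairs disagree on that, the analysis needs tightening, and otherwise the variation lies in the recordings.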